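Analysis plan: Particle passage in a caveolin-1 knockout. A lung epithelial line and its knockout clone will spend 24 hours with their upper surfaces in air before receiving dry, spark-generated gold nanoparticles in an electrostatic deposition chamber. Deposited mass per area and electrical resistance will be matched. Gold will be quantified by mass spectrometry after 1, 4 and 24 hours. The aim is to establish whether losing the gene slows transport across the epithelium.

Genotype will be interpreted only after surface liquid depth has been compared. The clone may maintain a different amount of liquid from its parent, and a deeper layer could imitate a transport defect by diluting particles and holding them farther from the cells. Matching mass and resistance does not exclude this.

1. We will reserve about ten additional inserts per genotype, remove their medium on the same recorded schedule, and exclude them from resistance readings, which add liquid.

2. When exposure begins, we will collect their undiluted surface liquid by micropipette. Depth (µm) equals 10 × volume (µL) / area (cm²), and will be reported as mean and standard deviation. Layers thinner than about 10 µm will be imaged confocally.

3. Because dry deposition adds no liquid, starting concentration (µg/mL) will be estimated as 10 × dose (ng/cm²) / measured depth (µm). A layer three times deeper therefore starts at one third of the concentration.

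4. A pilot will identify a quantifiable dose in the range where the fraction crossing is independent of dose for both genotypes, since crowding in a thin film may encourage agglomeration.

5. Inserts leaving the chamber will have their undersides washed and will enter fresh plates to exclude stray gold.

6. Each harvest will yield three samples: two pooled apical rinses, the cells, and the basal medium. Their sum will be checked against deposition in cell-free positions.

7. If the genotype with deeper liquid holds gold apically for longer and later catches up, we will withhold any claim about transport machinery. We will equalize depths, confirm barrier integrity again, and test whether the delay persists.

Evidence that depth causes such delays is limited and indirect, and no validated correction factor exists. We will therefore rely on that direct test and will not rescale transport values by depth.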